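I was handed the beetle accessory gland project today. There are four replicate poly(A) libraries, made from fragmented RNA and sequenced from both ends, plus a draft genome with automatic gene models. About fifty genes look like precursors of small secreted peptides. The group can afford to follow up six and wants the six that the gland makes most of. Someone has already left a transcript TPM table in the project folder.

I could sort that table in a minute, but what would I be sorting? The coding sequence (CDS) of these genes may occupy only a small corner of the transcript. If reads pile up on a long 3′ UTR while the CDS has few, TPM will be high even though little RNA encodes the peptide. Length normalisation won't rescue coverage that uneven. We could spend a slot on something the gland hardly makes, so I need to score the CDS itself.

First, I'll map to the genome with a splice-aware aligner and check the candidates' coding boundaries against the reads, since automatic models often miss or misdraw small genes. Mapping to extracted CDSs is a poor shortcut when they are about as short as my fragments.

Second, I'll count aligned bases from start codon to stop codon, because default exon counting would let the UTRs back in. Using bases keeps partly overlapping fragments from flattering the shortest CDSs. Overlapping mates count once, multimappers get split fractionally, and paralogues I can't distinguish get grouped.

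Third, I'll divide by CDS length to get depth. Within each library, I'll divide that by the summed depths of all coding genes and multiply by a million. The mean of the four values sets my ranking.

Fourth, I'll put whole-transcript TPM and the ratio of 3′ UTR depth to CDS depth alongside. No cutoff is established, so my baseline is similar-length transcripts in the same library. Excess everywhere suggests degradation plus poly(A) selection. An isolated excess suggests something gene-specific, or faulty annotation or mapping.

Finally, I'll look at coverage for every front-runner and big mover, making sure the mature peptide region has reads. If UTR reads caused the move, the CDS rank wins.

This reasoning hasn't been benchmarked, and it says nothing about translation, processing or peptide stability. I'll ask whether we can collect secretion for mass spectrometry.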